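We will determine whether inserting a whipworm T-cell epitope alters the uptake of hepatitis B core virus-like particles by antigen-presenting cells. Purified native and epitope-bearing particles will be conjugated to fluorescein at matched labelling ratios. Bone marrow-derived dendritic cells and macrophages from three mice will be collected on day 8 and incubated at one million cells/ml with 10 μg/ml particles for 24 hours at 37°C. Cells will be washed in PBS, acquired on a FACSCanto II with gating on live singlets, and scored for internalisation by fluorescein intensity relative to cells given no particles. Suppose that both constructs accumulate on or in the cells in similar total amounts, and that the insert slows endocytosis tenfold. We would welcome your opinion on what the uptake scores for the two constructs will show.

A conventional flow cytometer records the total fluorescence of each cell, wherever the dye sits. Washing in PBS removes free particles but leaves those firmly attached to the membrane, and hepatitis B core particles can bind cell-surface heparan sulfate. Neither the live-singlet gate nor the no-particle control distinguishes bound material from internalised material.

Surface signal would matter little if nearly all of both constructs ended up inside. Here, however, the totals are similar while one construct enters ten times more slowly, so more of that construct should remain outside, where it still counts towards the score. With matched labelling, similar totals give broadly similar signals. The 24-hour incubation also gives the slower construct time to catch up, further obscuring a difference in rate. Fluorescein dims in acidic endosomes, so the native particles could even appear less abundant because they have been internalised more efficiently.

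To measure entry, the applicants should take early time points, for example from 15 minutes to two hours, and quench external fluorescence with trypan blue or strip the surface-bound particles. A parallel 4°C incubation would check that this removes the surface signal, and a pH-insensitive label with confocal imaging would confirm location.

As designed, the uptake scores will be similar for the two constructs in both cell types, possibly somewhat higher for the epitope-bearing particles, and the tenfold slowing of endocytosis will be missed.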